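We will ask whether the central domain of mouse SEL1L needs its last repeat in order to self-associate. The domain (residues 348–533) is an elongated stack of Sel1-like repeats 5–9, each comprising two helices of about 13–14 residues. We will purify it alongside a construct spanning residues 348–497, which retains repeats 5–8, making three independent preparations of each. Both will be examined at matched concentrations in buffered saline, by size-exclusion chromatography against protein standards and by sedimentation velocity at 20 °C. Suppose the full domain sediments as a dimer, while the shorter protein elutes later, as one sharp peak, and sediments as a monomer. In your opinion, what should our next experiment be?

If this result ended up misleading me, where would the error have entered? My first suspect is that removing a capping repeat unfolded the rest. But an unfolded chain of 150 residues would have a Stokes radius of roughly 3.5 nm, comparable to or larger than that of the folded 40 kDa dimer. It should elute alongside or before the dimer, or aggregate. A sharp, later peak that sediments as a monomer makes wholesale unfolding unlikely, and the fitted frictional ratio offers a check from the same data. Removing about 36 residues also fits the loss of one whole repeat.

What could both methods miss? Repeat 8 might fray locally after losing its neighbour, disturbing a contact there while the protein stays compact. That is possible, but the last repeat would still be required, with only its direct role in question.

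So I'd accept that repeat 9 is needed for dimerisation at these concentrations, and next map the contact with point mutations in the intact 348–533 domain. I'd substitute conserved, outward-facing hydrophobic residues in repeat 9, sparing those that pack against repeat 8, and include a distant surface substitution as a control. Then I'd repeat sedimentation velocity across concentrations. A mutant that stays folded but becomes monomeric would strongly implicate repeat 9 in the interface itself.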